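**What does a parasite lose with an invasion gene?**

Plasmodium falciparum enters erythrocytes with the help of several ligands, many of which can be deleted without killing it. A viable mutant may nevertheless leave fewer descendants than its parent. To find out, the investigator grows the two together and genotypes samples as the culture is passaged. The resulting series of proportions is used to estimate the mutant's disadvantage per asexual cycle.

That disadvantage can depend heavily on the medium supplement. A mutant that nearly keeps pace in AlbuMAX may be all but eliminated within two weeks in human serum. The assay should therefore include both media from the outset.

**Preparation.** Divide a common base of RPMI 1640 containing HEPES, glutamine and hypoxanthine. One portion receives 10% non-immune, blood-group-compatible human serum, and the other receives 0.5% AlbuMAX II. A 50:50 mixture makes a useful third condition. Hold supplement lots fixed, and match erythrocytes and handling throughout. Each line spends two cycles alone in each medium before the competition, which limits transient responses to the change.

**Competition.** For every medium, seed replicate 5 mL cultures with equal numbers of synchronized mutant and parental rings, at 5% hematocrit and 1% total parasitemia. Replace the medium daily and regularly reduce parasitemia to 1%. Sample at seeding and through seven or eight cycles, preferably at each one, since sparse sampling can miss a rapid decline.

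**Analysis.** Determine the mutant fraction p with an assay calibrated against DNA mixtures of known composition. Using only quantifiable points, fit each culture to

ln[p/(1−p)] = a − st,

where t counts 48-hour cycles and s is the cost. State s separately for each medium. The cycle-by-medium interaction tests whether the costs differ.

**Interpretation.** A supplement effect is more convincing when the mixture gives an intermediate value. Repeat the work with a different serum pool and erythrocyte donor, and test a complemented line or independent clone in both media. Close agreement between media justifies using AlbuMAX alone thereafter.

The effect rests on limited evidence, and its mechanism is unknown. Serum supplies more cholesterol and phospholipid and more varied proteins, and might change ligand expression or access to receptors. It does not enlarge every cost. A null result holds only for the media examined, and neither medium establishes fitness in a human infection.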